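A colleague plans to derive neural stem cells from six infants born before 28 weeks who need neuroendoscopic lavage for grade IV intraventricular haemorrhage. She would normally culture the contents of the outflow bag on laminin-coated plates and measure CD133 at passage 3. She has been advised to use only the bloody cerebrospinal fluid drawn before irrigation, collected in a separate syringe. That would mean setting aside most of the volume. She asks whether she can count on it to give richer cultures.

Yes, she can. In these infants, the first draw produces cultures that are roughly two thirds CD133-positive at passage 3, and the proportion is similar at passage 7. Lavage gives roughly a quarter at passage 3, so her usual plan would forfeit more than half the purity. Which source yields more cells in total is unsettled, but her question is about richness. She should arrange with the surgeon to have a labelled 50 mL syringe filled before any irrigation fluid enters, and grow each infant's main culture solely from it.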